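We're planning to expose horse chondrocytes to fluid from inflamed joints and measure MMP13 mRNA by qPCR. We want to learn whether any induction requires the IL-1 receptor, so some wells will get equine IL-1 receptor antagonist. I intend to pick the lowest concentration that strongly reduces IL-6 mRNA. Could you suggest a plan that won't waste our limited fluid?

Pick the antagonist concentration by its effect on MMP13, before using any joint fluid. Compare recombinant equine IL-1β with and without antagonist, alongside vehicle and antagonist-only wells. The challenge should drive MMP13 to its maximum and cover the IL-1 exposure you expect, with room for local production that a fluid assay could miss.

Choosing on IL-6 assumes that the two genes are equally easy to block. That assumption fails for another pair in cultured human proximal tubular cells, where anakinra can cut IL-1β mRNA to about a tenth with Fas induction practically intact. Whether your equine genes diverge is what the pilot will tell you.

If MMP13 falls almost to baseline, carry that dose forward. An unaltered response to fluid then speaks against a receptor requirement. If MMP13 stays up, run an IL-1β dilution series to find its working range, and repeat the challenge with higher, nontoxic antagonist concentrations. This is worth trying, although it is no demonstrated cure. Keep the fluid frozen until you have a dose that blocks MMP13.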